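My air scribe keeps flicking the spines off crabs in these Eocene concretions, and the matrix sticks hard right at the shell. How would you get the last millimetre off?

I'd stop scribing and finish with air abrasion, since the stylus is probably passing shock through the sticky matrix into the spines. Under the microscope, try dolomite at 20 to 30 psi and a shallow angle, with dust extraction. Test a spare crab first, switching to bicarbonate if the shell frosts.

Leave the spines until last, on pedestals of matrix. Consolidate exposed shell with 5% Paraloid B-72 in acetone, keeping it off rock you still need to remove.

If the matrix is harder than the shell, thin it with a fine diamond burr, then shave it with a sharp carbide needle. Avoid acid, which also attacks the cuticle.

Work over a cloth-lined tray so that you can find any escaping spine and glue it straight back.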